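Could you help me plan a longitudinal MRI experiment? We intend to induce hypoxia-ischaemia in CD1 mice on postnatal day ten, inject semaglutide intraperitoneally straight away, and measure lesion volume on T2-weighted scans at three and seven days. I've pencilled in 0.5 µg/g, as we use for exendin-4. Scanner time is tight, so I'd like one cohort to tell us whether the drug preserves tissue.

Borrowing a related drug's dose is the usual starting point, but here it can make a protective treatment look useless. Semaglutide drives blood glucose down within half an hour and keeps it low into the following day, all before your first scan. At 0.5 µg/g, expect no overall benefit and additional deaths. Measuring the injury by MRI does not remove that problem.

1. Inject 0.25 µg/g once, immediately after hypoxia, and give 2 mg/g glucose orally at the same time. This averts the hypoglycaemia and offers about the protection you get from exendin-4.
2. Randomise injured littermates to vehicle plus glucose.
3. Test blood glucose in both arms at 30 minutes, 2 hours and 24 hours, repeating the supplement as the values require.
4. Record every death by arm, including those before imaging, since the scans describe only survivors.
5. Outline the lesions blind to treatment.

Book the scanner for this revised cohort, and report its lesion volumes together with survival and glucose.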